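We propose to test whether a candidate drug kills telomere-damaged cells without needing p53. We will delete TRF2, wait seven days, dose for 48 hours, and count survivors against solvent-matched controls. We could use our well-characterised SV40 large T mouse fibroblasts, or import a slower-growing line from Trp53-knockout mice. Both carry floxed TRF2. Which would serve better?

Review: Solvent toxicity, the usual objection, is covered by your controls.

My concern is that one option obstructs a function while the other eliminates it. Obstruction can leave enough for a considerable effect. Bacteria deprived of an enzyme supplying a surface sugar still leak potassium when colicin N attacks, possibly through leftover receptor, whereas those unable to attach that sugar don't.

Large T is your partial obstruction, and a week of uncapping probably activates p53 regardless. A drug requiring p53 could therefore pass as independent of it.

Import the knockout. Large T fibroblasts are no substitute for null cells, and you should expect them to induce p53 targets and arrest before you even dose. If you include them, measure Cdkn1a, Mdm2 and Gdf15 on day seven against undeleted cultures, and attribute nothing to p53 inactivation on the strength of large T alone.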